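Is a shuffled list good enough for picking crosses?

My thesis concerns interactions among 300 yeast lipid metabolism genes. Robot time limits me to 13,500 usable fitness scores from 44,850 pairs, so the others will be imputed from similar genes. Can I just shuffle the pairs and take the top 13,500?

With half or more unmeasured, prefer complete profiles for a random gene panel. Choose 47 genes, cross each against every other gene (12,972 pairs), and spend the remainder on random validation pairs outside the panel.

Finding similar genes takes partners measured for both. Shuffling makes that overlap fall with coverage squared, leaving you 300 × 0.3², or 27, instead of 47. That is probably why a panel can impute better.

Reports are mixed, though. Check predictions against your untouched validation scores, and compare both layouts beforehand by masking a dense map if you have one.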